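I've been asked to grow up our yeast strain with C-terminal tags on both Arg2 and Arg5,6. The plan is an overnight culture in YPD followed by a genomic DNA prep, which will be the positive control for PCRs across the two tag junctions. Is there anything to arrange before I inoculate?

These two tags together can leave yeast needing arginine on minimal medium, even when each alone grows fine. That would matter if I were withholding arginine or treating the cells as physiologically wild type. But YPD supplies arginine, and all I want is DNA. The junctions will be the same however well the enzymes work, so comparing growth on minimal plates wouldn't change anything. I'll inoculate a single colony tonight, extract tomorrow, and run the PCRs beside untagged DNA and a water blank.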